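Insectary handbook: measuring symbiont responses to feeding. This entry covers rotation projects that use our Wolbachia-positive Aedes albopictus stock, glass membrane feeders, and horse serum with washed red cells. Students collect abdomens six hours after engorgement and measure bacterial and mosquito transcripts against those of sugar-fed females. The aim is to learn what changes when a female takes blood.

1. Obtain serum that was never heated, because heat inactivation can alter host expression and conceal a Wolbachia rise.
2. Heat half at 56°C for 30 minutes, so that the portions differ only in treatment.
3. Combine each 1:1 with the same cells and feed alongside sugar, to avoid batch differences.
4. Base claims about blood on unheated versus sugar, since heated serum represents only a processed diet.
5. Compare the two blood meals with confidence intervals, because evidence is sparse and the effect in our stock needs measuring.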